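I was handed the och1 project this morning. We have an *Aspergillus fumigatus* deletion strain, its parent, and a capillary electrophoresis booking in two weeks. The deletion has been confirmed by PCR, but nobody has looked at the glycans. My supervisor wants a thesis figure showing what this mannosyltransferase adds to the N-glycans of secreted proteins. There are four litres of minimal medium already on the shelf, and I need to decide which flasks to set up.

I can only see a loss if the parent makes the product. Wild-type *A. fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, so using only what is on the shelf would probably give me matching traces.

I'll use both media for three days at 37 °C, a workable if unoptimised condition. The broth could bring its own glycans, so I'll make one batch and process an uninoculated flask too. I also want the mutant complemented with och1 under the constitutive *gpdA* promoter, although it may exaggerate natural levels.

I'll profile total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards and read well past Man9. A peak counts if the parent has it, the mutant and blank lack it, and complementation restores it.

What if only the constitutive strain has extra peaks? Then the enzyme works, and that medium probably fails to induce it. If all three match, I'll check expression and consider redundant enzymes. Before labelling anything an outer chain, I'll need mass spectrometry and mannosidase digestion.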